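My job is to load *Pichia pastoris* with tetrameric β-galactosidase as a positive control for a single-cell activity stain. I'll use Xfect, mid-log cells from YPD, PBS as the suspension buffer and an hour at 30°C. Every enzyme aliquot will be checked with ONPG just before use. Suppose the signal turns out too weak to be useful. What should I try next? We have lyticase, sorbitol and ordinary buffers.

Dead enzyme would be anyone's first guess, but the ONPG check will have excluded it. That leaves me looking at a huge molecule outside a thick coat, and wanting to blame the coat. Yet a weak signal doesn't say which step is limiting. Going after the most conspicuous barrier can harm the specimen while leaving the real limitation in place.

For me, that would mean digesting the wall while keeping the same buffer and culture age. I might end up with cells that are both dim and fragile, and decide that Xfect is useless in *Pichia*.

In *Saccharomyces cerevisiae* and *Candida utilis*, Xfect brings this same enzyme into walled cells about as well as into spheroplasts. In *C. utilis*, moving from the standard PBS procedure to young cells in salt-free MES raises activity two- to threefold. Since passage through the wall is unexplained, I can only suspect that my yeast behaves likewise.

So the wall stays on for the next attempt. I'll test early and mid-log cells, each in PBS and in 10 mM MES, pH 6.0, without salt. All four get 4 × 10⁷ cells per mL, 5 µg of complexed enzyme and 60 minutes, with matching peptide-free controls. Before lysis I'll strip surface enzyme with 1% trypsin for five minutes at 37°C, and I'll assay free enzyme in both buffers so that better catalysis can't pass for better delivery. Only if all four stay weak will I run a small intact-versus-spheroplast comparison to learn whether this species is different.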